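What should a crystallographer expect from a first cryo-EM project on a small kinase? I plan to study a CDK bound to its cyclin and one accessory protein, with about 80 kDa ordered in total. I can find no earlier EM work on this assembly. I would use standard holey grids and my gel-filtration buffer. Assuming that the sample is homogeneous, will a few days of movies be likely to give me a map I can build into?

The detail that stands out is a small CDK–cyclin assembly going onto conventional grids. One such complex, truncated human CDK11B–cyclin L2–SAP30BP, can show extreme preferred orientation, for reasons that remain unknown. Yours might or might not. Missing views smear a map, and neither homogeneity nor beautiful class averages guarantees that you have enough.

Expect to spend a few hours finding out. Run live 2D classification and 3D refinement on 500 or more movies, and examine the angular distribution and directional Fourier shell correlation. Uneven views are fine if they fill Fourier space.

If there are gaps, try 200 µM of the exact 21-residue "cryo-peptide" published for the CDK11B complex, alongside peptide-free grids frozen from the same batch that day. For that complex, the recipe can reach better than 2.5 Å, but budget upwards of ten thousand movies and extra classification. How much the peptide itself contributes is unsettled.

Use plain grids if they cover enough directions, and peptide grids if only those do. Otherwise, try detergent, a support film, another construct or tilting.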